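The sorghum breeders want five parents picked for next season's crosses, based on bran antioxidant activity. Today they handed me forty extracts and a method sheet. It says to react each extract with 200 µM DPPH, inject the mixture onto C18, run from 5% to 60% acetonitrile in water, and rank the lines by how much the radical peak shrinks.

I cannot rank anything if the run itself removes the radical, and a start this watery could take all of 200 µM. Good and poor lines would look identical.

My first injections will therefore be plain DPPH, spanning 0.5 to 3 mM, with the same gradient and volume. I will plot radical area at 517 nm over reduced-form area at 330 nm, then screen above the concentration where that ratio flattens, provided the detector is still linear. I will pencil in 2.5 mM, though our column may differ, and strengthen the extracts to match.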